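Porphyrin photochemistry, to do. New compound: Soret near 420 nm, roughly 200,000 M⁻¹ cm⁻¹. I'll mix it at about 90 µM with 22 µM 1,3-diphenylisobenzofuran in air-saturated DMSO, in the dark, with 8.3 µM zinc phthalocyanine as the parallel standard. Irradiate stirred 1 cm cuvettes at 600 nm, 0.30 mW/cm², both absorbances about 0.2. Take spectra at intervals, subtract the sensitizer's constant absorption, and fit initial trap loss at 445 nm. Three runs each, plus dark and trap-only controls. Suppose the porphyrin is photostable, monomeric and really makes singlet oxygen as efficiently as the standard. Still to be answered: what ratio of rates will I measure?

A porphyrin molecule in this cuvette waits unchanged in the dark, then absorbs a 600 nm photon only occasionally, roughly once every several minutes. Its triplet passes energy to oxygen within microseconds and returns to the ground state, so saturation is negligible. Both cuvettes absorb about 37% of the light, and their different sensitizer concentrations therefore do not change the rate of singlet oxygen production. Oxygen, at several hundred micromolar, comfortably exceeds the trap.

The resulting singlet oxygen can decay in the solvent, react with the trap or meet another porphyrin. Even at a rough quenching constant of 10⁷ M⁻¹ s⁻¹, 90 µM porphyrin removes it at only about 900 s⁻¹, against solvent decay of order 10⁵ s⁻¹. The trap thus captures essentially the same fraction in both cuvettes. During transfers and scans, stray blue light could excite the porphyrin or trap, but brief readings in a darkened room should add little, and identically handled dark controls would reveal it.

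The remaining concern is reading the trap beside the Soret band. Its peak absorbance would be about 18, so measurements near 420 nm would be meaningless. At 445 nm, however, a typical narrow, monomeric Soret band has fallen to a few percent of its peak, giving roughly 0.3 to 1 absorbance unit, with the trap adding a few tenths. That is within an ordinary instrument's range. Because the porphyrin is photostable, its contribution is a constant offset whose subtraction leaves the slope intact. Distortion would require total absorbance above roughly 2, which would need an unusually broad band and would be obvious in the first spectrum.

The measured ratio of initial rates, porphyrin to zinc phthalocyanine, should therefore be about 1, after any small correction for differences in the fraction of light absorbed at 600 nm.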